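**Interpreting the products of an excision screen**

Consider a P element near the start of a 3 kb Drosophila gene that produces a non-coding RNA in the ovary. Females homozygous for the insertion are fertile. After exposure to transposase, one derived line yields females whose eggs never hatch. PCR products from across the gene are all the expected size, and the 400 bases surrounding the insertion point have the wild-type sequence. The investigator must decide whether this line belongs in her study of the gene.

It is tempting to declare the excision precise and attribute the sterility to another locus. Yet a chromosome that has lost the element cleanly can bear an indel of just a few bases 1–2 kb away. An agarose gel cannot resolve so small a difference, so only 400 bases have really been checked.

The remedy is to read the whole region. Using DNA from homozygotes, sequence overlapping amplicons across the transcript, the promoter and at least 2 kb on either side of the insertion point. Treat the parental insertion stock and background strain identically, because both will differ harmlessly from the published genome. Any change confined to the sterile line is a candidate, even in non-coding sequence, and should be verified by independent amplification.

Next, cross the line to a spanning deficiency and to other alleles. Failure to complement implicates the locus, and transgenic rescue confirms the gene, though not the particular indel. Few distant lesions have been described, and their frequency and reach are unknown. If the sterility maps here but no change appears, sequence farther out.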